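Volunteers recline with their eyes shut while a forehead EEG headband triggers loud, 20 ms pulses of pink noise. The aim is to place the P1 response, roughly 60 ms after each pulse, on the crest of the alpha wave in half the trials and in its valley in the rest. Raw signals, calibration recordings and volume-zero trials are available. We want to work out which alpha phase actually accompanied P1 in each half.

Begin with a rhythm of frequency f, which advances 360° × f × L during a latency of L seconds. With crests at 0°, the pulse must therefore start at (wanted P1 phase − 360° × f × L) modulo 360°. Get f from each person's eyes-closed spectrum, corrected for 1/f, and L from eyes-open, random-phase pulses. For 10 Hz and 0.06 s, the targets are 144° and 324°.

Now suppose that each pulse adds a fixed response. After filtering, the two conditions are the complex vectors E(t) + A(t) and E(t) − A(t), where A is alpha and E is the filtered response. A zero-phase filter mixes about 200 ms of surrounding signal, so E at P1 already contains large waves that have yet to occur.

When E points along A, the first sum keeps its angle. The second shortens at a constant angle until E outgrows A, and then reverses. Hence phases can be correct at onset yet only a few tens of degrees apart at P1, with flawless targeting. This is the probable account of such collapses, although real resetting is not excluded.

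It follows that the decisive step is to withhold later samples. For onset and for L, Fourier transform a raw window that ends there. Zero its negative frequencies, double its positive frequencies, and multiply by the complex response of a causal band-pass spanning 0.75f to 1.25f. Invert and take the endpoint's angle. This is the endpoint-corrected Hilbert transform.

Evaluate targeting at onset through the mean of exp(i × (measured − target)), in radians. Its direction measures bias and its magnitude measures consistency, both flattered if the headband uses the same algorithm. Report the causal P1 phases, expecting near opposition. Filter lag means that they chiefly describe the earlier rhythm's course.

The model gives two checks. Tracking both estimators should reveal a zero-phase amplitude dip and swing, mainly in the valley condition. Adding the mean random-phase response to volume-zero trials should reproduce the convergence without resetting. Expect less of it when E is small beside A.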